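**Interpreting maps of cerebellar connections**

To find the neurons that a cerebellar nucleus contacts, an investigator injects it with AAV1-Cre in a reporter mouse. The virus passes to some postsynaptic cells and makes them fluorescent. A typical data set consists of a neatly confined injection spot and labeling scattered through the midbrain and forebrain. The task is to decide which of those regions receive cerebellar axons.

A confined spot cannot establish the source. Virus can also infect parabrachial neurons, probably via the superior cerebellar peduncle, and these label their own targets, including nucleus reuniens and the amygdala. Examine the entire ipsilateral parabrachial nucleus. Using GFP-tagged Cre and identical settings, compare its cells with the injection core and ventrolateral thalamus. Core-like nuclear brightness suggests direct infection, while weak signal fits transsynaptic labeling. Exclude substantially infected animals. Evidence for this route is thin, so treat unestablished projections to parabrachial targets as unresolved, and test them by retrograde tracing.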